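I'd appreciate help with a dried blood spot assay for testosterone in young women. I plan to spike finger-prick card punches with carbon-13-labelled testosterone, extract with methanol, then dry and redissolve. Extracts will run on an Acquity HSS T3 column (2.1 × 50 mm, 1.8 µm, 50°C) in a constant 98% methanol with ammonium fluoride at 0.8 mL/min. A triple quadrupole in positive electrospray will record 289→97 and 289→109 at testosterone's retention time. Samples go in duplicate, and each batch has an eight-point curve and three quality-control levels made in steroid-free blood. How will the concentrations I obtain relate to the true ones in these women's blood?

Your results will probably be too high, by an amount that varies between women and cannot be predicted from this design.

In 98% methanol, testosterone is barely retained on this column. It will emerge near the solvent front, at roughly ten seconds, together with related steroids, so retention time provides almost no selectivity. Epitestosterone has the same mass and gives both fragments. DHEA is also an isomer and, although it responds more weakly, is usually several times more abundant. Testosterone in young women is only around 1 nmol/L, so modest contributions matter.

The carbon-13 standard corrects for ion suppression, but cannot remove another compound's signal. Your calibrators and controls lack the interfering steroids, so they can pass while the samples read high. Duplicates will share the bias, and even the ion ratio may look acceptable.

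Use a gradient starting at roughly 40–50% methanol, and confirm with standards that epitestosterone, DHEA and androstenedione separate from testosterone before running the women's samples.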